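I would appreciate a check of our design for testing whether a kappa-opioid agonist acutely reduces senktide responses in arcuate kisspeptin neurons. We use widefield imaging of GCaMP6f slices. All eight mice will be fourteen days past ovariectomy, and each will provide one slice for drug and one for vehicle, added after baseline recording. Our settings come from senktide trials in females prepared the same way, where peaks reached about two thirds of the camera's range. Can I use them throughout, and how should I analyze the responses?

Yes, keep those settings. Reusing a setup becomes risky when it was chosen in intact mice and is then applied after gonadectomy, because these neurons can become several times brighter at rest and saturate the camera when stimulated. Your donors all share one surgical state and interval, and you chose the settings in matching tissue with your strongest stimulus. There is no hormonal difference between the arms to accommodate, so you can run an ordinary paired experiment.

1. Randomly assign each mouse's slices to drug or vehicle, balancing recording order and position along the arcuate nucleus.
2. Use the established illumination, exposure and gain for every recording. Keep bath temperature and flow steady.
3. Record the same length of baseline in each slice, wash in drug or vehicle for a fixed period, and apply senktide at the concentration and duration used in your trials.
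4. Outline cells without knowing the treatment and subtract background. Make the usual checks for drift, bleaching and occasional saturated cells, using the same exclusion rules in both arms.
5. Define F0 from event-free frames before either drug or vehicle arrives, and calculate ΔF/F0 = (F − F0)/F0. This keeps any acute drug effect out of the denominator. If you count events, scale the threshold to each cell's baseline noise.
6. Choose one primary outcome beforehand, such as the area under the trace during a fixed senktide window. Average it across cells within each slice.
7. Subtract the vehicle value from the drug value for each mouse. Report the mean difference with its confidence interval, and use a paired t test if the differences are reasonably consistent with a normal distribution. Your sample size is eight animals.

The result will describe the drug's acute effect in ovariectomized females, and you can begin without further illumination trials.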